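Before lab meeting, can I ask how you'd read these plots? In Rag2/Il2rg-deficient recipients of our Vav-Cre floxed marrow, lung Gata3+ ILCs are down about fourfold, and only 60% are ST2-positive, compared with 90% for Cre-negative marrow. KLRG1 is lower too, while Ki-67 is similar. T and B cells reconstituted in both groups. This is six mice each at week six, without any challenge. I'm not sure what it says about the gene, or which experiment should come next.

I'd read this as a loss of ST2+ ILC2s, with no evidence yet for a maturation block. Assuming the fourfold drop is in absolute numbers, 100 control cells comprise 90 ST2+ and 10 ST2-negative, while 25 mutant cells comprise 15 and 10. So ST2+ cells fall sixfold and the remainder is unchanged.

That remainder could well be host cells, since these recipients' lungs can retain immature Gata3-high cells lacking ST2 and CD25, though not every lab sees them. Host cells or gate contaminants could also explain lower KLRG1. Similar Ki-67 leaves development, seeding and survival open.

I'd proceed in this order:

1. Before lab meeting, plot both subsets as counts, and compare KLRG1, Ki-67 and ST2 intensity within ST2+ cells (ST2+ CD25+ if you stained both). If the differences disappear, composition explains the apparent immaturity.
2. Stain untransplanted hosts, matched for conditioning. A similar ST2-negative count points to background. Genotyping sorted subsets from chimeras would separate host cells from arrested donor cells and reveal cells that escaped deletion.
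3. Make 50:50 chimeras with congenic wild-type marrow as your next real experiment, keeping host, competitor and test cells distinguishable and including a Cre-negative mix. At eight weeks, compare chimerism in marrow ILC2 progenitors and lung ILC2s against B cells. Loss in both suggests an intrinsic developmental defect, lung-only loss suggests seeding or maintenance, and rescue suggests an extrinsic effect, since Vav-Cre deletes throughout haematopoiesis.

For now, say that the gene is needed in haematopoietic cells for normal lung ILC2 reconstitution.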